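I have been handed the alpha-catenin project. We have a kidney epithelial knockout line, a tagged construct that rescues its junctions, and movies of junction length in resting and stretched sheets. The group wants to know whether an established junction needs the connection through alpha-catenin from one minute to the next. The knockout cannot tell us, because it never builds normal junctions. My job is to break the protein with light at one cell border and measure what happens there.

I need a joint that holds under load and then opens promptly. PhoCl or PhoCl2c is tempting, but I cannot count on tension separating the pieces quickly. In talin, even potentially damaging violet light can leave cells spread.

I will instead coexpress N-fragment–mCherry–AsLOV2 and Zdk2–YPet–C-fragment, split at an insertion-tolerant site. That pair lasts roughly three minutes at 11 pN in darkness, although sustained loads near 20 pN may defeat it. I want V416L, because its slow rebinding keeps links from reforming between pulses.

Experience covers only talin and desmoplakin, so I must confirm that both chains together rescue junctions in the dark and neither does alone. I will image at 514 and 561 nm, avoid 488 nm, and pulse one border at 458 nm, starting near 3 mW/cm² with four scan iterations. I will follow both colors and compare unlit borders and an identically lit, light-insensitive AsLOV2 control.

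If little happens, I will shorten the pulse intervals, stretch the sheet and reconsider the split site before calling the connection dispensable.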